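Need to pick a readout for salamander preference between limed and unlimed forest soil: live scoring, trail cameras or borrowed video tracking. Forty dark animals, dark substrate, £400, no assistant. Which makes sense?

I'd use trail cameras in time-lapse mode. You only need to know which side each animal is on, and infrared stills give you that overnight without disturbance. Don't rely on the motion trigger, because salamanders are too cold to set it off.

£400 should cover three cameras with cards and batteries, but check that their time-lapse works at night. Mount each over two to four arenas, one animal per arena, and you'll finish in four to seven runs. Allow an hour to settle, then shoot every ten minutes for about 24 hours, alternating the limed side between arenas. Score blind to side, and use each animal's proportion of frames on limed soil as one data point.

To save effort, skip frames but keep the full day, since amphibians can be slow to choose a resting place and a short test can miss a real preference. How long salamanders need is uncertain, so plot occupancy by hour in your first run and extend if it's still drifting.

Buy one camera first and try it with an animal on both damp soils, since things that look equally dark to you may or may not separate under infrared. Many focus poorly within a metre or so, which a weak reading-glasses lens can fix. Tracing paper over the LEDs softens glare, and secure mesh lids avoid reflections, provided the soil stays damp.

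If the animals burrow or don't show up, switch to live checks under dim red light, or slide in a divider at 24 hours and search each half. Borrowed tracking is only worthwhile if you need paths or speed and the infrared contrast proves good.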